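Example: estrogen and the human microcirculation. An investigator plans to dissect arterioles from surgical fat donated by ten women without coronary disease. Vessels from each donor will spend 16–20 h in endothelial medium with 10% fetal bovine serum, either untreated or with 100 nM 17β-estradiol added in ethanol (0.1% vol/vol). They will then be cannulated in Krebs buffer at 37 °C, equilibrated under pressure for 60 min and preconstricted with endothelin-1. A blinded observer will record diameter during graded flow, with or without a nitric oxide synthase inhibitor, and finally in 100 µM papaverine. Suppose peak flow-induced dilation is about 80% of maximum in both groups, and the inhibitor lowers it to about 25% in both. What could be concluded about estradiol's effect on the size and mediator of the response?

Overnight estradiol at 100 nM produced no detectable change in either the size of flow-induced dilation or its main mediator, which remained nitric oxide.

Both groups reached about 80% of maximal dilation, and both lost about 55 percentage points with the inhibitor. Roughly two-thirds of the response therefore depended on nitric oxide synthase in each. Had estradiol shifted the vessels towards another mediator, such as hydrogen peroxide, more dilation would have survived inhibition.

Only the treated vessels received ethanol, at roughly 17 mM, so could the solvent have concealed an effect? It would have to oppose estradiol by just the right amount, both with and without the inhibitor. That is unlikely for a low solvent concentration that washes out readily during cannulation and an hour in Krebs buffer. There is also no difference between groups that could have been wrongly credited to the hormone.

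Within the precision of ten paired donors, these arterioles kept a strong, predominantly nitric oxide-mediated response to flow after estradiol exposure.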